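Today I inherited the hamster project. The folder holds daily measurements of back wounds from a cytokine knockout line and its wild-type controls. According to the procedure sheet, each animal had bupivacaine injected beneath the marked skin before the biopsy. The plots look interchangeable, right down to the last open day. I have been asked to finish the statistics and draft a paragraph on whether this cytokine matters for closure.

My first thought was that the bupivacaine cancels out. But it can stall early healing for days and wipe out a wild-type advantage while leaving the last day untouched. I cannot call the cytokine dispensable without repeating this without the drug. The mouse evidence is mixed, so I must check hamsters directly. I will propose randomising both genotypes to bupivacaine or saline, all with vet-agreed alternative analgesia, and integrating fractional wound area over days 0–5. Slowed controls plus a reduced genotype gap would indicate masking. Meanwhile, my paragraph will name the drug and leave the question open.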